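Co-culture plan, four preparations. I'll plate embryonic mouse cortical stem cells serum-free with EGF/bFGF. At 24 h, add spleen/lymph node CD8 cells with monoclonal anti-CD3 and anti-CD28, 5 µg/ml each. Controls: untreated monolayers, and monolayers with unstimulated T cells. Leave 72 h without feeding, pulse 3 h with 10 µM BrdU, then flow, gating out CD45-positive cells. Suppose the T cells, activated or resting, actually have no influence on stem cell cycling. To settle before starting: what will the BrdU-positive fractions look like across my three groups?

A 3 h BrdU pulse labels cells that are in S phase at some point during that window. Activated CD8 cells will incorporate plenty, but they are strongly CD45-positive and the neural cells are negative, so the gate removes them from both numerator and denominator. What remains reports stem cell cycling alone.

Only the activated group receives anti-CD3 and anti-CD28, so any direct action of the antibodies on the monolayer would look like a T cell effect. For that to happen, the stem cells would need something for the antibodies to bind and signal through. Anti-CD3 acts on the surface T cell receptor complex, and anti-CD28 on a lymphocyte costimulatory receptor. Cortical stem cells are not expected to display either in functional form, nor to carry appreciable Fc receptors. Any stray microglia would have Fc receptors, but should be scarce in these serum-free EGF/bFGF cultures. The total of 10 µg/ml immunoglobulin is also a small protein addition beside the transferrin, insulin and other supplements already present. With the usual azide-free, culture-grade antibodies used for activation, there is no credible route to a measurable change in division, even over 72 h.

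All three groups share the same plating density, growth factors and time without feeding. Rising density and declining bFGF may lower labelling by day four, but if the T cells have no influence on cycling, that decline will be common to all. The absolute fraction will vary between preparations, so I will compare groups within each of the four.

I expect the BrdU-positive fraction of CD45-negative cells to be essentially the same in untreated monolayers, those with resting T cells and those with activated T cells, with only ordinary replicate scatter and no consistent ranking.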